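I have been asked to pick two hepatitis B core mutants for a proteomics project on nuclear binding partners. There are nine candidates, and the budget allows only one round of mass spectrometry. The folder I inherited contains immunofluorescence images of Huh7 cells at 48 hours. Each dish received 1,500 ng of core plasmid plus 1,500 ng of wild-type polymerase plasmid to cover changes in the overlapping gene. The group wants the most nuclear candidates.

First I need to repeat the imaging with polymerase below one-fifth of the core plasmid mass. For 1,500 ng of core, that means under 300 ng, so I will start at 200 ng. Abundant polymerase tends to keep core cytoplasmic, and ranking the inherited pictures could make me discard a good candidate.

I cannot correct the old scores, because nobody knows how large the effect is. Even the ratio is only a guide from one construct. I will check 0, 50, 100 and 200 ng on a nuclear candidate, with constant core and empty vector as filler, and move down if nuclear signal suffers. All nine also get a polymerase-free dish.

Could a candidate look nuclear just because it expresses poorly? Wild type can, at low levels or early times. I therefore need a wild-type dose and time series, matched conditions and antibody for the ranking, and an expression blot.

After blind scoring of about 500 positive cells per sample in three experiments, I will nominate mutants that exceed wild type both with and without polymerase, and check them by fractionation.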